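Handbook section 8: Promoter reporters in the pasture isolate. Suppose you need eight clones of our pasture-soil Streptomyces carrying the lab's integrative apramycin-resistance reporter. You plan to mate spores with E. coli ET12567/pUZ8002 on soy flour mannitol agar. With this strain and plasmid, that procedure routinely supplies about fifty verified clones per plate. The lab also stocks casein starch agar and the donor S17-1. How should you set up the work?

Use the routine procedure. Agars and donors need comparing when a recipient is new or clones are too scarce. For example, Streptomyces sp. MC1 yields clones carrying plasmid pSC001 after mating on casein starch agar, but none on soy flour mannitol. Here, one ordinary plate supplies several times what you need, so a higher yield would change nothing.

1. Pour soy flour mannitol agar with 10 mM MgCl₂, since this is the standard mating medium.

2. Grow the plasmid-bearing donor to mid-log phase under selection, then wash it twice in plain broth. Washing removes antibiotics that would harm the recipient.

3. Heat the spores at 50 °C for ten minutes and hold them in broth at 37 °C for two hours. This starts germination.

4. Spread 10⁷ spores with 10⁷ donor cells, so that the partners are in contact. Prepare the customary control with a donor lacking the reporter. It should give no resistant colonies, showing that selection works.

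5. Incubate at 30 °C for 14–20 hours, which allows time for transfer and expression of resistance.

6. Overlay with nalidixic acid and apramycin at the strain's usual concentrations. The first suppresses E. coli, and the second selects recipients carrying the reporter. Calculate both over the whole plate volume, because they diffuse through the agar.

7. Count on day ten so that slow colonies are included. Pick about twelve to leave yourself some spares.

8. Restreak on selective agar without added magnesium to obtain pure clones.

9. Run the normal PCR across both plasmid–chromosome junctions, because resistance alone does not prove integration.

Freeze eight confirmed clones and proceed to the reporter measurements.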